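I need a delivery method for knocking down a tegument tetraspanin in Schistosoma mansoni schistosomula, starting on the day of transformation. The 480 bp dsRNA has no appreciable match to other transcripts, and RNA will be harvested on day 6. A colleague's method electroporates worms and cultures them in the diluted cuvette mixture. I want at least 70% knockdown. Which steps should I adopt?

Silencing related genes by accident is unlikely, given the lack of matches. What I can't tell from that method is when entry happens, because the reagent is present both during the shock and ever afterwards. Success with such a combination says nothing about either part alone, and anyone who keeps just the memorable part may discard the effective one.

If I treated the shock as the method and the diluted mixture as waste, I'd probably miss my target and call the gene stubborn. Electroporation with immediate washing yields about 50% knockdown of tegument transcripts, and only 0–15% of gut ones. Simply leaving the worms in dsRNA yields over 75% for both, probably through early feeding.

I'll adopt the incubation alone: 30 µg/ml for all six days, with roughly 400 worms per 1 ml of Basch Medium 169 plus 5% serum. Other groups' experience is mixed, so a pilot with an irrelevant-dsRNA control must clear 70% before I commit.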